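A mouse researcher would naturally assume that an animal that stays longer on an accelerating rod is better coordinated. Yet mice can also grip the rod and ride it round. A strain given to riding earns longer times even if it keeps pace no better, so walking and riding must be recorded separately.

Brain imagers may likewise read a link between low spinal fluid protein and freer water movement in white matter as disease biology. Enlarged ventricles, the brain's fluid cavities, possibly produce both, by diluting protein and contaminating the image. In each field, something besides the intended property may be moving the number.

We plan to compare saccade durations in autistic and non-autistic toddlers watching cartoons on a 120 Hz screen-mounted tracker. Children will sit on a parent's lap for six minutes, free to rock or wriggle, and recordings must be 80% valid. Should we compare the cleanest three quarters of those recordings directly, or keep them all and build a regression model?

Either way, the groups may differ in trackability, and the score may absorb that difference. Missing samples correspond to riding or ventricle size, and saccade duration to the affected reading. Gaps may break up saccades, making those of the more mobile group look briefer. This is only a suspicion for toddlers on this instrument. Unlike riding time, the error cannot simply be subtracted, so it needs modelling.

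Choose regression. Trimming can leave the groups unbalanced, and unequal loss can matter even when most recordings are missing under 1%.

1. Calculate each child's percent invalid samples, compare groups by rank-sum test, and check that they overlap.
2. Plot duration against loss.
3. Fit `duration ~ group + age + sex`, then add loss as a continuous covariate. Add it even if autism-related movement causes the gaps, since their effect can be instrumental.
4. Report both group estimates and the loss slope with confidence intervals. If the difference disappears, state that it cannot be distinguished from tracking quality.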